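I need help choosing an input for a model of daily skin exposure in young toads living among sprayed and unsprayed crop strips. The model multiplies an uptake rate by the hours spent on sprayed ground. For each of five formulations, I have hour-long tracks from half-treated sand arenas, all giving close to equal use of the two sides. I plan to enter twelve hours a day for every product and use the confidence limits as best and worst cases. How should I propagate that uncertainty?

Those limits cannot serve as bounds on daily contact, because they describe only the first hour. Toads may not yet have moved or picked a resting place. A product that initially gives half the time on treated sand can give a quarter or less over a day. Your twelve hours could thus be at least double the arena value for some formulations and about right for others.

Measure the input before propagating it. Record for about 24 hours per toad, with infrared at night and preferably more than 16 toads per product. One position every 15 minutes is sufficient. Excluding a boundary strip, calculate each animal's fraction as treated positions / (treated positions + clean positions). Check that both sides were visited, and extend recording if the cumulative fraction still drifts. Multiply the mean fraction by 24 hours, and bootstrap whole animals to carry its uncertainty through the model.

Meanwhile, label twelve hours as an assumption and explore the range from zero to 24. Retain a no-avoidance scenario afterwards too, because the evidence is limited to one species on sand, and arena avoidance does not demonstrate protection in fields.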